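What can go wrong when you count perfectly? Take a retina, dissected to lie flat on a slide. Dissection removes some of the sparsely populated rim, so the total cell count falls while the apparent density rises.

Or take cells crawling through a porous membrane. You count those clinging underneath, but some have crossed and dropped off. A drug that loosens their grip can seem to stop migration. In both cases, handling decides which cells get counted.

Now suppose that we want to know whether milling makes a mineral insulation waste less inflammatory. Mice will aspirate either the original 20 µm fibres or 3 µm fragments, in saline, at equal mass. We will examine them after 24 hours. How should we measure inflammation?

The obvious choice, washing out the airways and counting granulocytes, also lets handling choose the cells, and whatever is hard to collect goes uncounted. Our lost rim is the cells remaining in the lung, and, as with the drug, the treatment may change that loss. Long mineral fibres can give misleadingly modest counts, possibly through congestion, even reversing a ranking. Milling could look useless when it helps.

We cannot simply gather these cells from a well floor, so we must look at tissue. Assign separate lavage and histology mice to every group, including vehicle and reference fibres, with identical timing. Report fibre numbers. Instil unlavaged lungs with 10% formalin, score every lobe blind, and judge milling on both readouts.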